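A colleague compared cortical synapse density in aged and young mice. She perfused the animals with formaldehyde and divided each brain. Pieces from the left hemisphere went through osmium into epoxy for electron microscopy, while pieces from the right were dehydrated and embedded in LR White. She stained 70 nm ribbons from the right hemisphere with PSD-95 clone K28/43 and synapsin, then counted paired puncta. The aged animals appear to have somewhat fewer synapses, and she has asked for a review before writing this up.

Her antibody choice is sound, and she should continue with the analysis as planned.

K28/43 is known to mislead in two kinds of embedded material. In osmium-treated tissue it gives dense nonspecific labeling, and in human autopsy cortex its synaptic signal can all but disappear. Either would call for trying sibling clones on the affected material. Here, however, only the left hemispheres met osmium. The ribbons she counted came from perfusion-fixed mouse cortex embedded directly in LR White, which suits this clone. Neither a replacement screen nor a change of fixation is needed.

The remaining work is what any synapse count requires.

1. She should confirm that the dilution was titrated on these blocks, with several animals of each age, and that staining and imaging settings were the same for both groups.

2. She should inspect the aligned stacks. Real PSD-95 puncta usually appear in two or more successive sections and lie against synapsin. They should be absent from nuclei and should avoid inhibitory synapses.

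3. She should exclude lipofuscin, which accumulates with age and fluoresces in several channels. Leaving it in would affect the two groups unequally.

4. She should calculate density as the number of paired puncta divided by the volume analyzed, using matched cortical layers and treating each mouse as one observation.

5. She should reproduce the decrease on spare ribbons with a second PSD-95 clone, such as K28/77, before attributing it to age. This is ordinary confirmation for any fall in density, however suitable the first antibody is.

If those checks hold, she can report the K28/43 counts as they stand and describe a lower density of PSD-95-positive synapses in the aged mice. Her methods section should state which hemisphere received which treatment.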